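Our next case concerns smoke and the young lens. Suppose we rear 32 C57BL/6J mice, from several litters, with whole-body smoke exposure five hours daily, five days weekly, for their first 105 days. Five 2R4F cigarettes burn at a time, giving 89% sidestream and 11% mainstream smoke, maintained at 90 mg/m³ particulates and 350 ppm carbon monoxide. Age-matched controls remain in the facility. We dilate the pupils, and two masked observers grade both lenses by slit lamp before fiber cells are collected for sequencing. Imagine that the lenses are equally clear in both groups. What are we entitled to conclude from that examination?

Clear lenses would tell us little if the mice had barely inhaled any smoke, so let's estimate the dose. A grown mouse breathes roughly 30 mL per minute, or 9 litres in five hours. At 90 mg/m³, that is about 0.8 mg of particulate inhaled per session. Even if only a tenth deposits, we have roughly 4 mg/kg, repeated over 75 sessions. Carbon monoxide equilibrates in mice well within five hours, and 350 ppm should give very roughly 25 to 35% carboxyhaemoglobin, against 5 to 10% in many smokers. Huddling or shallow breathing might trim the intake, but would come nowhere near making it negligible.

Now we set the exposure beside the pace of cataract formation. We have about 375 hours of smoke, acting on young lenses with strong glutathione defences and ample alpha-crystallin to keep damaged proteins soluble. A slit lamp detects light scattering, so oxidation or altered transcription could precede anything we see by months. That limits how far we extend the finding, but the examination remains a sound test for visible opacity.

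We are entitled to conclude that this substantial exposure produced no detectable increase in lens opacity by 105 days in these mice. Dilated, masked grading should have revealed a common, obvious cataract, although a rare effect could escape a study of 32 animals. We cannot conclude that the lenses are molecularly unharmed or will stay clear with age. Any differences found by sequencing would be changes in lenses that are still transparent.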